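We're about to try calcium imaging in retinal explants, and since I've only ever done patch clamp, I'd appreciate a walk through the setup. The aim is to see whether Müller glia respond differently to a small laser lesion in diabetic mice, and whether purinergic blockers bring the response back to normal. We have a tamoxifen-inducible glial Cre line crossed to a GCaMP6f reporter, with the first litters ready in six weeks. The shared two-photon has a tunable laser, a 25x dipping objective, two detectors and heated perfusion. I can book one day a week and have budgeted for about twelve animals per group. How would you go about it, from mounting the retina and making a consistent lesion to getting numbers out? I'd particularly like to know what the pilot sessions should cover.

I'd use flat mounts and measure wave radius, settling the lesion in pilots before using diabetic animals.

Give tamoxifen at least two weeks ahead. Dissect under dim red light, remove vitreous, and mount halves ganglion side up under a harp. Perfuse carbogenated Ames' at 3 to 4 ml/min and 32 to 34°C, resting for 20 minutes.

Image the inner plexiform layer at 920 nm and 2 Hz, recording 30 seconds before lesioning and two minutes after. For lesions, start with a 10 µm scan at high power for 100 to 500 ms, at fixed depth and away from vessels.

Three pilot days should cover the following:

- Check expression and find an imaging power that doesn't itself evoke activity.
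- Find the lowest dose giving reproducible damage, measured with propidium iodide in your red channel.
- Confirm that sites at least 500 µm apart respond alike over time, then try 100 µM suramin for 20 minutes. Apyrase is a good independent test of ATP involvement.
- Lesion retinas from several GCaMP-negative mice at identical settings. Damaged tissue can brighten without indicator, mimicking calcium in duration and sensitivity to purinergic blockers, though retina may not. If yours does, test the blocker there too, and check that your GCaMP response and drug effect are clearly larger in raw ΔF.

Give one half vehicle and the other blocker, in both diabetic and control mice. Measure ΔF/F in 10 µm rings, extract radius, speed and amplitude blind, and test the diabetes by drug interaction with mouse as your n.

While the litters grow, practise mounting and lesioning on spare wild types.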